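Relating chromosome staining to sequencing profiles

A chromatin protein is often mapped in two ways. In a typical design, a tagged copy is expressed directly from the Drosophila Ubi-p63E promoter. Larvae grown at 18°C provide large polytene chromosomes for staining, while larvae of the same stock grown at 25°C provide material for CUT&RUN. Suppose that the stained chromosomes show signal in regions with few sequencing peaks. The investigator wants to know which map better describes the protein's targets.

Before blaming either technique, consider dosage. The cooler larvae may contain more transgenic protein, although experience with GAL4/UAS suggests less. This behavior of Ubi-p63E constructs is known from MSL1 and MSL2 expressed together at 86Fb, and it remains provisional for other proteins and sites. Immunoblot the assayed tissues from independent cultures at each temperature, using twofold dilutions to compare signals normalized for loading. Then repeat one mapping assay so that both share a rearing temperature. Until then, the additional stained regions could simply reflect additional protein.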